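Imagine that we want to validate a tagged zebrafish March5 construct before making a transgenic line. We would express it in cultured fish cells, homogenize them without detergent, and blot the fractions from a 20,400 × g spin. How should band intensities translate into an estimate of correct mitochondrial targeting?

Let m be the share on mitochondria in life, and r the share of that protein recovered by spinning. Ignoring other pelleted material, pellet/(pellet + supernatant) = m × r. This equals m only with complete recovery.

That assumption is unsafe. Transiently expressed MITOL looks mitochondrial in HeLa cells, yet much stays suspended after needle lysis and this spin, despite four transmembrane segments. Fish cells may differ, so first blot both fractions at equal cell equivalents. Since that ratio cannot separate m from r, image intact cells before rejecting the construct as cytosolic.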